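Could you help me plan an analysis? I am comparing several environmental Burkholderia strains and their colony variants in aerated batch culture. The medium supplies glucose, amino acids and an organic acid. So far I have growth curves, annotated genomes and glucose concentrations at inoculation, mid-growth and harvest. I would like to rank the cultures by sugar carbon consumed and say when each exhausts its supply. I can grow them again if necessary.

Base the comparison on glucose and gluconate added together, measured over a new time course. These bacteria can oxidize glucose and leave the product in the medium until glucose is scarce. No carbon is lost in that step, yet a glucose assay scores it as consumption, so your apparent leader could simply be the fastest converter.

Do this even where no glucose dehydrogenase is annotated. Such cultures can still build up gluconate worth roughly one third to nine tenths of the starting sugar, and isogenic variants can differ widely. Support for that range is limited to a single species and medium, with the enzyme unidentified and the origin inferred from concentrations, so do not use it to adjust your existing readings.

1. Grow replicate cultures and keep some uninoculated medium. Collect cell-free supernatant from early growth into stationary phase, most often as each culture's glucose runs low. Three time points can miss a temporary peak.
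2. Quantify both compounds in every sample, by separate enzymatic assays or proton NMR with an internal standard. Look for 2-ketogluconate as well.
3. Sum these compounds in mM to obtain S. Rank cultures at matched times by net sugar carbon consumed, 6 × [S(0) − S(t)] mmol/L.
4. Draw the individual curves and their sum against growth. Consumption is detectable once the sum falls beyond replicate variation, and the supply is exhausted when the sum approaches zero.
5. Confirm that the carbon removed could support the biomass. Include the amino acids and organic acid, which may fuel early growth while S stays flat, and allow for respiration and secretion.

If a variant accumulates less gluconate, concentrations alone cannot tell you whether it makes it more slowly or takes it up faster. Wherever oxidation products are negligible throughout, you can reasonably use glucose loss as uptake.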